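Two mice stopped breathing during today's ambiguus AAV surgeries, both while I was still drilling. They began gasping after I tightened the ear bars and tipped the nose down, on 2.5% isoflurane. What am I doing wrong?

Most likely you are obstructing the airway, since the gasping began with positioning. Ear bars that are too deep or low compress the throat, and steep flexion kinks it. Staying at 2.5% isoflurane then depresses breathing further.

1. Seat blunt bars just tightly enough to stop the skull moving, or use cheek bars.
2. Lower the nose only as far as necessary, pull the tongue aside, and keep the nose clamp light. Adjust the body height so the neck isn't stretched or folded.
3. Maintain at about 1.5% isoflurane in oxygen, adjusting to abolish the toe pinch response. Hold body temperature at 37°C, and remember that buprenorphine adds respiratory depression.
4. Watch for two minutes before drilling. You want smooth breathing, roughly 60 to 100 breaths per minute, and pink paws.

If gasping starts, immediately release the bars, level the head and turn down the isoflurane. Recovery within seconds points to position, while gradual recovery suggests depth. If breathing stops, give oxygen alone and gentle chest compressions.

Next time, tighten and tilt as separate steps to see which causes trouble. If flexion is the culprit, use a flat skull approach through the cerebellum with adjusted coordinates. Before then, report the deaths to your vet and have the vaporizer and gas flow checked.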